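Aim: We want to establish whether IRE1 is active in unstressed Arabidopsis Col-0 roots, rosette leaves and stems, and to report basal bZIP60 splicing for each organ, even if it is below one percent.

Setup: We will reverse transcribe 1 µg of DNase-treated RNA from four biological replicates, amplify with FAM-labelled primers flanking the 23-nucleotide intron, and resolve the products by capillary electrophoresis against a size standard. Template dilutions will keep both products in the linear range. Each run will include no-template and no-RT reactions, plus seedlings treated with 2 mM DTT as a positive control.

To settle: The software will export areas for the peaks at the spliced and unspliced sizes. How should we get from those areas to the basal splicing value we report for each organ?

The instrument will count any FAM-labelled strand that migrates 23 nucleotides short of the unspliced product, whether or not IRE1 made it. That hardly matters after DTT, when splicing is abundant, but below one percent a rare side product could account for our whole result.

Several sources of error are already covered. DNase and the no-RT reactions address genomic DNA, while the no-template reactions should expose carryover of spliced amplicon. Heteroduplexes should come apart under denaturing capillary conditions, and ordinary stutter lies much closer to the main peak. Our dilutions should keep the large unspliced peak from saturating and inflating the ratio.

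The RNA itself is harder to dismiss. IRE1 recognizes a pair of stem loops at this intron, and reverse transcriptase can occasionally skip across folded RNA or switch templates at short repeats. That could produce a deletion at or near the spliced size from an unspliced transcript. Such a product would be absent from both negative controls, scale with template and recur in all four replicates, just as real splicing would. We do not know that it happens here, but nothing in our design would tell us, and the DTT sample only shows where a true product runs.

We therefore need to see what the assay gives when the transcript is present and IRE1 cleavage is absent. The closest match is the same organs from an ire1a ire1b double mutant, processed alongside Col-0. Since residual activity in the mutant could make us overestimate the background, we should also run unspliced in vitro transcript, diluted to a similar abundance in yeast RNA. Agreement between the two would make us fairly confident of that background.

For each replicate, we will divide the spliced area by the sum of both areas, then subtract the mean fraction from the matching mutant organ. We will report the raw and corrected values with confidence intervals, and call IRE1 active only where Col-0 clearly exceeds the background. Elsewhere we will give an upper limit on splicing, which leaves open a lower level of activity.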